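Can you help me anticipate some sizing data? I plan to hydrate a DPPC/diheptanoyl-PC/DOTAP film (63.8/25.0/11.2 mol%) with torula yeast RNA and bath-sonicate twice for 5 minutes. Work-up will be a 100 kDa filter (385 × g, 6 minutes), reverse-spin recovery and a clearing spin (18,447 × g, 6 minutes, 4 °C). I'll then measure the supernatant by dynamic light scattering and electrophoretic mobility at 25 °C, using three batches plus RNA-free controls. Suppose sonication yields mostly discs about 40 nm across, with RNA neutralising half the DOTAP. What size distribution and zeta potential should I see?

Expect one main population at roughly 30–40 nm hydrodynamic diameter and a clearly positive zeta potential, roughly +20 to +40 mV in dilute buffer. RNA-free controls should be similar in size or slightly smaller, and more positive.

Light scattering reports the sphere that diffuses like your particle, which is about 30 nm for a disc 40 nm wide and 5 nm thick. Bound RNA and intensity weighting push that upwards, and a few larger particles may add a tail. Half the DOTAP leaves a net charge of about 5.6 mol%, although zeta potential need not halve, since it varies nonlinearly with charge and depends on salt.

Could the spins disrupt or remove the discs? The filtration is very gentle, and the discs are far larger than the pores. At an estimated few tens of svedbergs at most, they move well under a millimetre during the clearing spin, under forces far too weak to deform a bilayer. That spin removes coarse aggregates and leaves your discs in the supernatant.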